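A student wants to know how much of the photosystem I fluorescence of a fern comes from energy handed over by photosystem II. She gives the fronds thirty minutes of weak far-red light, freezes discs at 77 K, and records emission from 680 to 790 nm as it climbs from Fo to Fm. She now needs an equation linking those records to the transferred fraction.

Far-red light at Fm has three sources. A share γ comes directly from PSII, (1 − γ)S comes from PSI excited by spillover, and the rest is intrinsic PSI emission. Write R for Fv/Fm. If the first two sources rise like pure PSII at 690 nm while the third stays constant, then

R(λ)/R690 = γ + (1 − γ)S.

The plain ratio therefore overstates S. Rearranging gives

S = [R(λ)/R690 − γ]/(1 − γ).

In leaves, PSII emission behaves as a smooth tail outlasting the PSI band. Treating that tail as straight, with each photosystem's Fv/Fm independent of wavelength, gives

γ(λ) = (a + bλ)/Fm(λ),

R(λ) = γ(λ)·R690 + [1 − γ(λ)]·RI,

where RI belongs to pure PSI. As the PSI band fades, γ and R climb again, so the lowest R marks the purest channel, usually near 750 nm.

She should thus calculate R every 10 nm over 730–780 nm, fit a, b and RI by least squares using her Fm spectrum, and evaluate S at the minimum. Support comes only from a few flowering plants, so she must confirm that her fern shows a trough and that the fit follows it.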